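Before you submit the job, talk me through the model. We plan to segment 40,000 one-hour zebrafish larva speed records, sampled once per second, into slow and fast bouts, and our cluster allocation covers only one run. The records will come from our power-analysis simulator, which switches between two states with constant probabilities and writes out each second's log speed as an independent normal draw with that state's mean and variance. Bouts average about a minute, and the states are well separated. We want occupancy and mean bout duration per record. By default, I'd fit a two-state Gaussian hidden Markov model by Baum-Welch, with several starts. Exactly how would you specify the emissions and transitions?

The main question is whether the simulator produces anything that your fitted model lacks. Real larvae have correlated speeds, exact zeros and bout lengths that needn't be geometric, any of which could justify a richer model. Your records have none of those features. Constant switching probabilities give geometric durations, and independent normal log speeds give exactly Gaussian emissions, provided you fit the logged values. Autoregressive or semi-Markov terms would only add parameters.

The states may differ in variance as well as mean, so each needs its own variance. Their labels can swap between fits, which ordering by mean resolves. Poor local optima and collapsed variances are unlikely with well-separated states, 3,600 observations and several starts.

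An hour holds about 60 bouts, or 30 per state, so each state's mean duration will have a sampling error of roughly 18%. That is variation your power analysis should retain, and sharing transitions across records would erase it. The first and last bouts are cut short, but estimating duration from the transition probabilities handles that adequately. The 144 million observations are also a modest load, since two-state updates are cheap and the records can be fitted independently.

For each record, I'd use one univariate Gaussian per state on log speed, with free means and variances, and a time-constant two-by-two transition matrix with both switching probabilities free. Start the means near the lower and upper quartiles and the self-transition probabilities near 59/60, perturb these across starts, and keep the highest likelihood. Call the lower-mean state slow. Occupancy is the average posterior probability of each state, and mean bout duration in seconds is one divided by that state's probability of switching.

I see no material risk of misspecification here, because you are fitting the model that generated the data. Go ahead with your Baum-Welch fit as planned.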